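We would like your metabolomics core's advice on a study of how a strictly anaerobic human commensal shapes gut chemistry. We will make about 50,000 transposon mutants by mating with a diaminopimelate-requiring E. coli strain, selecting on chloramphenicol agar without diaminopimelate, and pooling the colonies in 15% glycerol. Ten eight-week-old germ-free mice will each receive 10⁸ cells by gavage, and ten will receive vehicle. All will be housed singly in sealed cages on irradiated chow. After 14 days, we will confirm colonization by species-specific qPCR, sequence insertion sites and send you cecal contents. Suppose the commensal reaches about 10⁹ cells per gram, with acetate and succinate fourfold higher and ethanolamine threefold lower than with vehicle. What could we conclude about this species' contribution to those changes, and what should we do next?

The tempting reading is that the commensal makes acetate and succinate and consumes ethanolamine. But the comparison with vehicle measures the effect of everything in the gavage, so I need to consider what else differs.

Diet and housing are matched, and sealed single cages make spread between mice unlikely. One dose of glycerol should be long gone by day 14. An unusual mutant could take over, but your insertion sequencing would reveal that. Host responses could alter ethanolamine, though that would still be a consequence of colonization.

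That leaves whether only one species went in. Omitting diaminopimelate stops the donor growing on its own, but does not guarantee that every donor cell dies. The donor carries the transposon's resistance gene, so chloramphenicol may not remove it, and neighboring cells might supply diaminopimelate. Pooling colonies would collect any survivors.

Would an auxotroph persist in a mouse? The host makes no diaminopimelate, but a dense bacterial population may release it, and a germ-free gut offers little other competition. I cannot dismiss that. E. coli also produces acetate and succinate anaerobically and can consume ethanolamine, so it could contribute to all three changes.

Would your checks notice? Species-specific qPCR would report 10⁹ commensal cells per gram with or without E. coli alongside, and donor reads could be discarded as plasmid or unmapped sequence during insertion mapping. Everything could look right in a mixed colonization.

I would therefore conclude that the inoculum caused the changes, with this species' share still unestablished. Next, I would run qPCR for an E. coli chromosomal target on the cecal DNA from every mouse, using the vehicle group as background. If the mice have not yet been dosed, I would also plate the pool aerobically on medium containing diaminopimelate, where the donor can grow and your anaerobe cannot.

I think a clean result is more likely than not, and it would justify attributing the changes, directly or through the host, to the commensal. Substantial E. coli would mean repeating with a donor-free pool before making that claim.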